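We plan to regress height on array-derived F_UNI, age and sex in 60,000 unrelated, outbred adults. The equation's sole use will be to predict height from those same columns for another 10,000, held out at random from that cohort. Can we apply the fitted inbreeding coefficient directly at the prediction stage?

Overfitting is the standard fear, but it is negligible with three predictors and 60,000 people.

More interesting is that one predictor is a noisy index, and noise weakens a fitted coefficient. Inbreeding depression probably arises mainly from rare variants, so F_UNI's chance variation at common SNPs can make the biological effect look too small. Anyone estimating that effect should use F_ROH, from homozygous runs above 1.5 Mb, and compare the two slopes, since reports conflict.

For the shrinkage to mislead, though, you must treat the coefficient as the effect of true inbreeding, or carry it to a population with a different share of noise. You are doing neither. Your random holdout has equally noisy F_UNI values, and the reduced coefficient is the appropriate weight for them.

Apply the equation as fitted, with no rescaling, and report the prediction error in the holdout as usual.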